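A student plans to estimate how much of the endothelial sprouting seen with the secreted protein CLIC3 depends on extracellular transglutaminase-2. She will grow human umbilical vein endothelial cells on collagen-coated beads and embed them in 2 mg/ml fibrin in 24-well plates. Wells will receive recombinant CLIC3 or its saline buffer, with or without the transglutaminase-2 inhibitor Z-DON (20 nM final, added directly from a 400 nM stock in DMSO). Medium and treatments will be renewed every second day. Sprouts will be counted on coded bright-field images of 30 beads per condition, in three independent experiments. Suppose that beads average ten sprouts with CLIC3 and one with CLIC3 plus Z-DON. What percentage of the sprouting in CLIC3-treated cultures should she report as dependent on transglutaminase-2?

The tempting calculation is (10 − 1)/10, or 90%. It holds only if inhibition of transglutaminase-2 is the sole relevant difference between the two sets of wells.

Reaching 20 nM Z-DON from a 400 nM stock requires a 1 in 20 dilution, so the inhibitor wells will contain 5% DMSO. The wells given CLIC3 alone contain none, and the saline control matches only the protein's buffer.

That amount of solvent matters. Endothelial cultures are usually kept at about 0.1% DMSO or below, and this is fifty times as much, renewed every second day. Sustained exposure at 5% is expected to suppress migration and proliferation and to kill many of the cells. The solvent alone could therefore reduce ten sprouts to one, whether or not transglutaminase-2 plays any part. Coded images and three independent experiments would simply measure the same artefact reproducibly. The wells given Z-DON without CLIC3 cannot resolve this, because they also receive inhibitor and solvent together.

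Adding a 5% DMSO control would expose the damage, but would probably leave too little sprouting to measure any further inhibition. She should instead prepare a stock of at least 20 µM, giving no more than 0.1% DMSO, include the same solvent concentration in every well, and check viability. She can then calculate the fractional fall in sprouts between CLIC3 plus vehicle and CLIC3 plus Z-DON, using the corresponding wells without CLIC3 to distinguish effects on basal sprouting from effects on the induced response.

She should report no percentage as dependent on transglutaminase-2 from this design. The 90% reduction cannot be separated from DMSO toxicity, and the experiment needs a more concentrated stock and a matched vehicle control.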